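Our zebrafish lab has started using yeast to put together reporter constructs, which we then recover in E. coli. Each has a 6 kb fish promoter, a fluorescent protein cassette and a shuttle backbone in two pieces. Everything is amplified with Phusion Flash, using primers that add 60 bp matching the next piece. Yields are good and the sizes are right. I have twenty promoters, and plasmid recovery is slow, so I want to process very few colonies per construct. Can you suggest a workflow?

The most useful step is to confirm that your promoter products extend all the way through their overlaps. At 6 kb, a product can lack an overlap with no visible shift, and yeast can seal the backbone without it. High polymerase fidelity does not protect against this.

Order primers of about 20 bases corresponding to the outer edges of each fragment. If all promoters share the same overlaps, one pair serves all twenty. Amplify from purified, diluted products, keeping the long primers out because they would repair the defect. Add a template-free tube and a finished reporter plasmid, if one exists.

When that plasmid gives a band and a promoter product does not, make the promoter again from its source DNA with a different enzyme, such as PrimeSTAR GXL, and recheck it. Usable ends are worth a little fidelity. When both reactions are blank, fix the test conditions first.

Next, transform about 50 fmol per fragment. Passing does not mean every molecule is complete, so screen all junctions before recovery, then sequence the recovered plasmids. This approach has had little validation across templates, and your junction results will show whether it helps yours.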